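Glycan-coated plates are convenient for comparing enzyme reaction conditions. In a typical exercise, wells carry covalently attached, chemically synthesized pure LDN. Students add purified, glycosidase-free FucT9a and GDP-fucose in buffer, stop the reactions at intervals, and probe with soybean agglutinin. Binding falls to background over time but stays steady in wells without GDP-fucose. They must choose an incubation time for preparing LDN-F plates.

Loss of lectin binding misleads when GalNAc may be absent as well as masked. This happens in plants expressing hybrid FucT9a, where fucosylated terminal GlcNAc accumulates beside LDN-F. In these wells, however, every acceptor starts as LDN, and nothing present can remove its GalNAc. The falling signal can therefore be read as conversion of accessible LDN to LDN-F.

Subtract the blank, divide each reading by its matching control without GDP-fucose, and plot the result against time. Choose the earliest incubation at which the curve has settled at background.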